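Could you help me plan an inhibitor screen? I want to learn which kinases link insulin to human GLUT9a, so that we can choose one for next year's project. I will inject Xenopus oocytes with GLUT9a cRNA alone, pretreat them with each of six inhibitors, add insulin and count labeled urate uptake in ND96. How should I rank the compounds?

Change the buffer first, or you will have no response to inhibit. With only the oocyte's own receptor, insulin has no detectable effect on GLUT9a in ND96, but roughly triples uptake without K⁺.

Express in ND96, then treat with 1 μM insulin and assay in ND96 whose KCl is replaced with NaCl. Run vehicle and each inhibitor with and without insulin, subtracting matched water-injected controls. Because the buffer affects baselines, report absolute increments beside fold changes. Rank the compounds by how much of the vehicle group's increment they remove in K⁺-free medium.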